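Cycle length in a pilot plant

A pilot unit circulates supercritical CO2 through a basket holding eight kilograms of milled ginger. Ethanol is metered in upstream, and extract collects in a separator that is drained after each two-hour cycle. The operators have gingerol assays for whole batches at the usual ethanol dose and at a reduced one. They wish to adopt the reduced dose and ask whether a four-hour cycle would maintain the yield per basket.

A conventional calculation fixes the extractable content of the charge and lets the solvent determine only the rate. This can overstate recovery considerably, because a weaker solvent may also lower the plateau. In other cases it continues extracting after the stronger solvent has finished and almost draws level. Published findings conflict, and one material can show both behaviours, so the proposed recipe needs its own curve.

Begin by draining the separator at regular intervals under each recipe for at least four hours. Assay every portion with a calibration valid down to the most dilute samples.

Express cumulative yield, Y, per kilogram of ginger, and graph it against the solvent-to-feed ratio, F = flow × time / charge mass. Pilot units often deliver much less solvent per kilogram than bench instruments, so they may still be productive long after a bench run would have finished. Do not convert the curves to percentages of their final values, as this disguises any difference in height.

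The decisive step is to fit Y = A × (1 − exp(−kF)) with an independent plateau A and rate constant k for each recipe. A common A is justified only when the curves meet.

Then calculate relative yield as R × G. Here R is the reduced-dose yield divided by the usual yield at two hours, and G is the reduced-dose yield at four hours divided by its own two-hour value. For an illustrative R of 0.6, a flattened curve with G near 1.1 gives about two thirds of normal output. A rising curve with G of 1.6 gives nearly all of it.

Verify a low plateau by treating the spent basket with the full dose. Renewed gingerol output shows that product was left behind. To find better settings, vary ethanol, temperature and pressure jointly in a designed experiment with repeated center points, since their effects interact. Adopt a combination with a high plateau, and end each cycle where its curve levels off.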